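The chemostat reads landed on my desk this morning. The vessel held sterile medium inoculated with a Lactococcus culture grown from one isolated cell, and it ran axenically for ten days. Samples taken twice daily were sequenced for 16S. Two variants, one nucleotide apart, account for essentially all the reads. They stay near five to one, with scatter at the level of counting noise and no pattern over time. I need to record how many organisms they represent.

The natural reading is one organism with two versions of its 16S gene. Is there any reason to distrust that here?

A steady ratio misleads in mixed communities, where different species can share a habitat or depend on each other closely enough to move in step. Mixtures of strains can also make real gene copies drift apart. With a mouth swab or a stool sample, I would classify both sequences and look for them in whole genomes before deciding.

This population, though, descends from a single cell and was kept free of other organisms. There is no second species to keep pace with the first, and no founding mixture of strains. The way the culture was made already tells me more about these cells than another strain's reference genome could. Five to one is also what six rRNA operons would give if one differed by a base.

I'll sum the two counts and record one organism, noting that the variants are copies within its genome. No genome search is needed, and the summary can go out today.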